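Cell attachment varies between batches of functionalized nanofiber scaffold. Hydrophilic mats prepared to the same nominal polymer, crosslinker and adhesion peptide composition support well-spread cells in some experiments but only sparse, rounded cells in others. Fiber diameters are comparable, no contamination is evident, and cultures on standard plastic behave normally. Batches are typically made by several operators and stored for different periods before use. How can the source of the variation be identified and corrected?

The likeliest cause is variation in how much peptide remains attached and accessible, which neither nominal composition nor fiber diameter reveals. Differences in reaction pH, timing and reagent age are the usual sources. Next come deterioration during storage, particularly in wet or humid conditions, and inconsistent curing or washing, which alters swelling, leaches blended peptide or leaves toxic crosslinker.

Start by testing retained good and bad batches on one plate with one cell suspension, alongside a peptide-free mat. Also grow cells on plastic in medium incubated with each batch for 24 hours. A toxic extract points to residues, calling for longer washes and, for aldehydes, a 0.1 M glycine quench. If extracts are harmless, compare wet swelling and measure peptide in washed mats by amino acid analysis.

Then have two operators each make several batches from shared reagents, testing them fresh and after two and four weeks. Differences when fresh implicate technique, while a shared decline implicates storage.

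Correct the responsible step with a written protocol specifying pH, cure time, temperature and wash order, times and volumes. Use single-use peptide aliquots, store mats dry, dark and cold, and release each batch only after a four-hour spreading test against a reference. If variation persists, stock plain crosslinked mats and couple the peptide just before use.

If yours are PVA/poly(acrylic acid)/glutaraldehyde mats cured in HCl vapor, blended peptide escapes in water. To retain it, try 12 hours in 1 M NaOH (corrosive) before any wash or quench, checking against identically treated blanks. Avoid this with polyesters or base-sensitive peptides.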